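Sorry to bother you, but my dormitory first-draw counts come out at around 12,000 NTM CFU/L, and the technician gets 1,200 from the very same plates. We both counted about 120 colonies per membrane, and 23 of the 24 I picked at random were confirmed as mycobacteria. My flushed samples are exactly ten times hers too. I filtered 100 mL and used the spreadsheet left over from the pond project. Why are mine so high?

Your spreadsheet almost certainly has an extra factor of ten left over from the pond project. The technician's figure is right: 120 colonies from 0.1 L is 1,200 CFU/L, provided you filtered the water undiluted. Since you agree on the colonies and the flushed samples are out by exactly the same factor, the difference must be in the calculation.

Click on a result cell, follow the cells it uses, and check these in order:

1. A tenfold dilution factor may still be applied, since pond water is often diluted before filtering. Set it to 1 for undiluted samples.
2. The volume may still be set to 10 mL, or 0.01 L. Change it to 100 mL, or 0.1 L, according to the column's units.
3. The unit conversion may be wrong. Going from CFU per 100 mL to CFU per litre means multiplying by 10 just once, so look for a second conversion or a number typed into the formula.

If nothing shows up, look for hidden columns or a settings tab, or simply start a clean sheet. CFU/L is the colony count multiplied by 1,000 and divided by the millilitres of original sample filtered. Give the volume its own labelled column, and test the sheet by entering one colony and 100 mL, which should return 10 CFU/L.

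Your confirmation result is good and doesn't explain the gap. If your protocol adjusts for it, multiplying by 23/24 gives 1,150 NTM CFU/L, which is still about 1,200. Just agree with the technician on whether you both apply it.

There is no need to repeat any sampling or plating. Save a copy of the old sheet, recalculate every dormitory sample from the raw counts, and send corrected figures to anyone who has the earlier ones. Your ratios of first-draw to flushed counts will stay the same, because both sets were inflated equally.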